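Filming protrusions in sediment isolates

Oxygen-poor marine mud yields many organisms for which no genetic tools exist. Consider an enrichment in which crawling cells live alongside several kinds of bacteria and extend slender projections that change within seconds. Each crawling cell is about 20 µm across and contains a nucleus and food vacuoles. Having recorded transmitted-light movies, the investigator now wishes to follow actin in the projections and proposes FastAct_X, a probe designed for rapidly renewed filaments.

A probe's reputation in eukaryotes becomes misleading when the target is the divergent actin of an Asgard archaeon such as Lokiarchaeum. A cell with a nucleus and food vacuoles, however, is a eukaryote, so the archaeal ranking of probes has no bearing on this isolate. FastAct_X is a sensible first choice. Start from the supplier's concentration and incubation time, titrate to the lowest dose that shows the projections, and film at intervals short enough to follow them. As with any new isolate, confirm that labelled cells crawl normally.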